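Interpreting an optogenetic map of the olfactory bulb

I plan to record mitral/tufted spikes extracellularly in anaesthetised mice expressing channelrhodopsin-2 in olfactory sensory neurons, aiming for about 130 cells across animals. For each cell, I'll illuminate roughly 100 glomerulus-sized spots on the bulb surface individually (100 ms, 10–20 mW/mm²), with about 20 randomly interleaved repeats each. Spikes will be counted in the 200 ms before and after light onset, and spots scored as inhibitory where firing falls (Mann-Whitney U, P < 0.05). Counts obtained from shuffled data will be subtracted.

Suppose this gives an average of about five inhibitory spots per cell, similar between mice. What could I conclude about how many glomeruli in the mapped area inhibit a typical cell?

A mitral cell firing at roughly 10 Hz produces only two spikes per counting window, fluctuating with each breath. Interleaving gives each glomerulus time to recover, so adaptation should matter little. The difficulty is that a weak input removes only a fraction of a spike per flash.

With roughly Poisson firing and 20 repeats, the before-and-after difference has a standard error near 0.4 spikes. Reliable detection therefore requires firing to fall by about half, equivalent to complete silence throughout the 100 ms flash. A spot causing a 10–20% reduction would usually be missed, and dozens could contribute just a few detections. Shuffle subtraction removes expected false positives but restores none of these misses. Agreement between mice is expected because they share the detection limit.

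The cell may also receive the same glomerular input from several spots, through scattered light or passing axons. This could inflate the count of strong inputs, but cannot be assumed to offset the misses.

The supported conclusion is that about five spots per cell produce detectable suppression under these conditions. The number of inhibitory glomeruli could be much larger, so sparse inhibition is not established. Distinguishing sparse from widespread weak input requires many more repeats in some cells, with sensitivity estimated from simulated reductions in their recorded firing.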